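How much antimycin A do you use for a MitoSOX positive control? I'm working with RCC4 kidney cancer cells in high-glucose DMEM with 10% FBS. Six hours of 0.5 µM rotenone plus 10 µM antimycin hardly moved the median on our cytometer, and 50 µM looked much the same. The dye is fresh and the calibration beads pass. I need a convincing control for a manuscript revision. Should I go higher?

Change the medium first. RCC4 cells are glycolytic, and in such cells even 100 µM antimycin with rotenone can give a feeble response while glucose is around. Remove glucose during the drug exposure and the signal can climb steeply, although removal alone usually achieves little.

Make up glucose-free DMEM with dialyzed FBS, since your regular serum would contribute roughly 0.5 mM glucose. Leave cystine and glutamine at normal levels. After two washes with warm PBS, treat for 4–6 hours in this medium with your current rotenone dose. Try antimycin at 10 and 100 µM, and keep the lower if it works. Use 5 µM MitoSOX for half an hour, wash, and run immediately. Read your staining buffer's label, because ordinary HBSS contains glucose.

Gate with a viability dye, and cut the time if survival drops, as it can in starved cells with high SLC7A11.

This hasn't held in everyone's hands, so verify it with a two-by-two layout of glucose present or absent and inhibitors present or absent.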